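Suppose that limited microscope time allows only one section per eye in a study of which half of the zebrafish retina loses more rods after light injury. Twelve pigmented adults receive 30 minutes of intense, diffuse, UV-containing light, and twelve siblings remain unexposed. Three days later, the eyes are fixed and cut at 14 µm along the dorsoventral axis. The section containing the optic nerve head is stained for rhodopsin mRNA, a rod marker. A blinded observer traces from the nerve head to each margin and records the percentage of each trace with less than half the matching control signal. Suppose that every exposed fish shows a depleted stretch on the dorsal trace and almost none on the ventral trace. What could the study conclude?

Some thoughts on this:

Loss of rhodopsin mRNA is an imperfect measure of rod death, because injured survivors can reduce transcription. By three days, however, intense light has usually killed many rods, and regeneration has replaced few. A sharply depleted stretch is therefore reasonable evidence of a lesion, although it is not a cell count. Normal regional differences in rod signal matter little, since each trace is compared with its matching control.

A single section leaves the nasal and temporal retina unsampled, and its angle will vary slightly. That limits the finding to one meridian, but random tilt would hardly produce the same pattern in twelve fish scored blind.

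The dividing point matters more. The two traces represent halves only if the nerve head lies midway between the margins, and in zebrafish it lies ventral to the centre. The dorsal trace therefore includes the central retina. Even diffuse light enters through the pupil, and intense exposure tends to injure central retina while sparing the periphery.

For illustration, take an arc of 100 units, with the nerve head 40 units from the ventral margin. A perfectly centred lesion running from 40 to 60 would occupy a third of the dorsal trace and none of the ventral trace, although each true half had lost ten units. A modest offset thus creates an apparently absolute difference. Using percentages does not correct it, and because every eye shares the anatomy, neither replication nor blinding would expose it.

The study could conclude with confidence that rod signal is depleted dorsal to the nerve head in the sampled plane. It could not yet conclude that the dorsal half loses more rods, because there is a substantial risk that a central lesion would give the same result. The existing images should be rescored from margin to margin and divided at the midpoint of the arc, which needs no further microscope time. Only an excess that persists on the dorsal side would support a dorsal bias.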